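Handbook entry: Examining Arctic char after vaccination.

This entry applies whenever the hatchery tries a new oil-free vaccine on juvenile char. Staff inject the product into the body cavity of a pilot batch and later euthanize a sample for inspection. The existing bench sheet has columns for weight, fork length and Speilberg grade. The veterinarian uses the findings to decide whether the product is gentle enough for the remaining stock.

1. Give every fish two extra grades, one for pigment and one for adhesions: 0 for none, 1 for single, 2 for moderate and 3 for extensive. Check the fat under the injection site. Speilberg grading ignores pigment below grade 5, so it misses spots in an adhesion-free abdomen.
2. Note swelling before cutting, and log fluid apart from vaccine residue. A fluid-filled fish can score low on every scale, and its weight can mimic good growth.
3. Preserve the injection site with its fat, anterior kidney, spleen, liver and heart regardless of appearance. Request hematoxylin and eosin for inflammation and martius scarlet blue for fibrin, because gross inspection misses microscopic lesions.
4. Examine uninjected and buffer-injected char alongside vaccinates, early and late, such as in weeks three and ten. Reactions can fade, injection alone can leave pigment, and unvaccinated fish can have fibrin.
5. Run Kruskal–Wallis and Dunn's tests per score and date, because grades are ordinal. List affected/examined counts.

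This advice rests on limited rainbow trout evidence. Tabulate pigment against adhesions to see whether char behave similarly.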